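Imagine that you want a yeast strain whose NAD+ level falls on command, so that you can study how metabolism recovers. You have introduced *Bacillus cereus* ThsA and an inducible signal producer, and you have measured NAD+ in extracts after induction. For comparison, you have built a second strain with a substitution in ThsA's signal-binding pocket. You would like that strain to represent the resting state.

Before you trust it, remove the producer and compare mutant with wild-type ThsA in your yeast, at similar protein levels. Include catalytically dead N112A. Why bother? The sensing domain apparently also keeps the enzyme quiet, so breaking it can turn the enzyme on. In leaves, that can be lethal. Whether yeast behaves likewise is something you must measure. If the mutant leaves less NAD+ than unstimulated wild type, you have a gain-of-function allele. Accept it as merely signal-blind only when its basal activity is no higher and restoring the producer changes nothing.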